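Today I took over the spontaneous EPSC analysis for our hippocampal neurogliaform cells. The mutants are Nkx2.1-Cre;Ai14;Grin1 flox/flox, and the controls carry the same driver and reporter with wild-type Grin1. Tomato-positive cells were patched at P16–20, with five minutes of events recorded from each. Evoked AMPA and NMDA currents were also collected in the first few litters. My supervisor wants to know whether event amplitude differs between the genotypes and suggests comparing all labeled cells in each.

The driver here is Nkx2.1-Cre, which removes nearly all synaptic NMDA current from labeled neurogliaform cells carrying this floxed allele. That determines whether I can treat the red mutant cells as one group.

Pooling goes wrong when a driver switches on the reporter but leaves many cells with functional receptors. The Htr3A-Cre BAC line does this with the same allele, leaving about half of labeled cells with NMDA/AMPA ratios in the control range. In that cross I would have to classify cells individually. Our cross should have no sizable unaffected group to dilute the mean, and the evoked currents already on disk will serve for the usual knockout validation panel.

So I will follow the suggestion. I will detect events blind to genotype with fixed settings, apply our normal series resistance limits, and take one mean amplitude per cell. Then I will compare all labeled mutant cells with labeled controls, accounting for cells that came from the same mouse. Cells without an evoked measurement stay in, and no extra recordings are needed.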